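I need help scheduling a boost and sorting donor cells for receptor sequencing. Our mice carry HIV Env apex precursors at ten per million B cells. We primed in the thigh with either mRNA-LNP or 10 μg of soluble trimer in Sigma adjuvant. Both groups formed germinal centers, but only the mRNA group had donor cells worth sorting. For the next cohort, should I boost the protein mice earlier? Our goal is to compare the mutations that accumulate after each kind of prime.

Establish priming before choosing a boost date. This formulation can leave rare precursors almost untouched intramuscularly while recruiting them intraperitoneally, so your matched injections may have hidden a working protein. Give the same 10 μg in Sigma adjuvant intraperitoneally, and look for epitope-specific donor cells in splenic germinal centers on days 8 and 13. Leave mRNA intramuscular. Retain thigh-injected protein as a route control, since evidence for this effect is narrow. Once recruitment is confirmed, schedule boosting and sequencing, and attribute mutation differences to the whole regimens.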